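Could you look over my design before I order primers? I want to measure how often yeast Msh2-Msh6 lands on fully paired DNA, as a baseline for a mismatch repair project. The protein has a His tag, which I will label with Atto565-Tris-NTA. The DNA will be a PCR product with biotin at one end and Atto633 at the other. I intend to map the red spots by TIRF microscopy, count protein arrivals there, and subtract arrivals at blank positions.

Change the Atto633 primer so that you can cut the dye off after mapping. Yours is the label pair that appears to produce false DNA binding with human TFIID on polystyrene-coated glass. It is uncertain whether that carries over to Msh2-Msh6, but with these two labels, removal should be your default.

A protein held at the dye would land exactly on a mapped spot and inflate the baseline you want. Blank positions have no dye, so subtracting them would leave that error in place.

Add an NdeI site to the labeled primer, placed to release about ten nucleotides, and confirm that the product has no other NdeI site. Keep the biotin on the opposite end. On the day, tether the DNA, record its coordinates, digest in the chamber, and wash. Roughly 95% of the dye should go. Only then add Msh2-Msh6, score arrivals at the stored coordinates, and subtract your blanks as planned.

Bleaching would darken the spots but generally leave dye remnants attached. Order the primer with the site in it.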